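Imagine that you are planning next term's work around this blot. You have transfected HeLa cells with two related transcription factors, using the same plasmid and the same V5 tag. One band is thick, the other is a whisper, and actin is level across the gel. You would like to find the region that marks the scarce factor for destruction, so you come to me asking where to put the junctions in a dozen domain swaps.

Put both parent sequences into a second vector with a different 5′ untranslated region before you design any swaps. Keep the tags and Kozak sequences, run all four constructs together, and compare the scarce-to-abundant ratio between vectors, using unsaturated bands corrected for loading. Why bother? An identical plasmid can penalize two inserts very unequally, so your gap might vanish elsewhere, and you could spend months hunting a destruction signal that doesn't exist. We have too little evidence to say how often that happens. If the gap survives, measure mRNA and turnover, and then choose your junctions.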